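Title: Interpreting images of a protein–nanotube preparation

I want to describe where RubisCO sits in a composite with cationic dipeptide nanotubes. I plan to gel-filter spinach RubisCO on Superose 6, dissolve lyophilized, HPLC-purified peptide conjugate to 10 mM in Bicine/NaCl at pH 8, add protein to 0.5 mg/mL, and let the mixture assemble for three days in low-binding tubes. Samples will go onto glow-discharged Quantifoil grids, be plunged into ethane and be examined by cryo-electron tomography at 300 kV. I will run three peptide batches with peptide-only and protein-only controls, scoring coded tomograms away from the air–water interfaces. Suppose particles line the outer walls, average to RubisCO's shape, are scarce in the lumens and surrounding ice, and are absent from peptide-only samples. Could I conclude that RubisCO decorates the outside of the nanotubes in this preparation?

A tomogram records electron scattering, so a lump on a tube wall is initially just material denser than ice. We need to ask whether peptide aggregates, wall irregularities or defocus fringes could produce the same picture without bound enzyme. All should also appear in the peptide-only samples, where we see no such particles. Protein could conceivably induce new peptide clumps, but these would hardly average to a barrel roughly 11 to 13 nanometers across with RubisCO's shape. A template can impose that shape on noise, although here the particles are seen lining the walls in coded tomograms, so the average is not our only evidence.

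Next, suppose the enzyme is present but has no preference for the tubes. At 0.5 mg/mL we have roughly one micromolar holoenzyme, giving a spacing on the order of 120 nanometers. We would expect scattered particles with occasional wall contacts, whereas we see lined walls beside nearly empty ice. Adsorption at the air–water interface could empty the ice and create apparent contacts in projection, but we have depth information and are scoring away from those surfaces. Blotting could move tubes around, yet is unlikely to coat them selectively. Binding also makes chemical sense, because RubisCO is net negative at pH 8 and the tubes are cationic.

Could we be overlooking protein inside? The missing wedge blurs the tops and bottoms of tubes, which limits claims about uniform coverage, but it should not erase large luminal particles while preserving their neighbors outside. Even some hidden internal protein would leave the exterior observation intact. Activity and binding mechanism remain open, but the proposed statement depends on neither.

None of these risks seriously undermines the reading, so we should go ahead as planned. Given those observations, we can conclude with high confidence that RubisCO decorates the outside of the nanotubes in this preparation.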